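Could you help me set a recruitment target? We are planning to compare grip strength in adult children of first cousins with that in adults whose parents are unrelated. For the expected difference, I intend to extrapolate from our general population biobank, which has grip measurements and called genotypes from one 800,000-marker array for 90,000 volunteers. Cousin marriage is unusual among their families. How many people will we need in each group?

Your biobank is largely outbred, which is where the choice of inbreeding coefficient matters most. The standard F_UNI includes chance homozygosity at common SNPs, although the relevant recessives are probably rare. Its slope is consequently only about var(F_ROH)/var(F_UNI) of that for F_ROH, which measures long segments identical by descent. Halving your expected effect would quadruple your recruitment target.

1. Within each ancestry, retain autosomal SNPs with minor allele frequency of 5% or more, and require 97% completeness for SNPs and volunteers. Neither prune nor impute.
2. Use PLINK to find runs of homozygosity spanning at least 1,500 kb and 50 SNPs. Divide individual totals in kilobases by 3,000,000 to obtain F_ROH.
3. Model grip on F_ROH, age, sex and ten principal components. Your expected difference, d, is 0.0625 times the slope.
4. Recruit about 16 × (residual SD/d)² per group for 80% power at two-sided 5% significance. Repeat this across the slope's confidence interval, and leave a margin because social confounding may inflate it.

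Groups differ on which estimator performs better, so confirm in a joint regression that F_ROH carries the signal before fixing your budget.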